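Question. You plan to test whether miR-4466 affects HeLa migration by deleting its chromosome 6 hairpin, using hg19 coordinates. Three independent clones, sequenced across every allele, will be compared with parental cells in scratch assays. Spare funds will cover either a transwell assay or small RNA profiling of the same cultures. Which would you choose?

Model answer. Clonal variation is the obvious concern, but three independent clones already address it. The weaker link is that a short sequence has been assigned its origin from an incomplete map. A search can only return places that the map contains, so removing the listed source may leave an unlisted one working.

Here, hg19 omits most ribosomal DNA, whose transcribed repeats also match miR-4466. If they supply the mature RNA, the clones could migrate normally because they still contain it, and we would wrongly dismiss its role.

I would choose profiling, because the annotated gene may not be the only source. Transcription does not prove maturation, however, and findings differ between laboratories: miR-1275 also matches the repeats, yet deleting its gene can abolish its RT-qPCR signal in MCF-7 cells. I would search a telomere-to-telomere assembly with the mature sequence and treat the hits as candidates. I would then compare mature miR-4466 in each clone with parental levels, retaining multimapping reads and disabling ribosomal filters.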